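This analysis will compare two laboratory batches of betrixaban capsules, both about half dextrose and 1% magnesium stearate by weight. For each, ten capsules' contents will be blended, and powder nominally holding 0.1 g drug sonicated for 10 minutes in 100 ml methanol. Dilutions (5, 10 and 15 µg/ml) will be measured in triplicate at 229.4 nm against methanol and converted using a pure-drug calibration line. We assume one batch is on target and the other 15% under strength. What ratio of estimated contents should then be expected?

Betrixaban absorbs strongly at 229.4 nm because of its conjugated aromatic groups, and within the linear range its absorbance is proportional to concentration. Each extract nominally contains 1 mg/ml, so the three working solutions represent dilutions of about 200-, 100- and 67-fold. Because powder is taken according to its nominal content, any shortfall in drug carries through to every dilution in the same proportion.

A methanol blank does not correct for excipients, so any light they absorb or scatter would be counted as drug. The amounts show how little this could contribute. Roughly 0.2 g of powder will contain 0.1 g of dextrose and 2 mg of magnesium stearate. Even with complete carryover, the 10 µg/ml solution would hold only about 10 µg/ml dextrose and 0.2 µg/ml stearate. Dextrose has practically no absorbance at this wavelength and is fully soluble at that concentration. Stearate also lacks a strong chromophore, and so small a trace would give negligible turbidity. Both batches also share these excipients, so even a background equal to 2% of the nominal drug signal would only move the ratio to 0.87/1.02, or 0.853.

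The expected ratio of the under-strength batch to the on-target batch is therefore 0.85. The on-target batch should read close to 5, 10 and 15 µg/ml, and the weaker batch close to 4.25, 8.5 and 12.75 µg/ml, corresponding to about 100 and 85 mg of drug in the powder sampled. We will average the triplicates and calculate the ratio at each dilution, expecting agreement within roughly 0.02 from ordinary weighing, pipetting and photometric error. A ratio near 0.85 at all three levels will be read as a real 15% difference in average drug content.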